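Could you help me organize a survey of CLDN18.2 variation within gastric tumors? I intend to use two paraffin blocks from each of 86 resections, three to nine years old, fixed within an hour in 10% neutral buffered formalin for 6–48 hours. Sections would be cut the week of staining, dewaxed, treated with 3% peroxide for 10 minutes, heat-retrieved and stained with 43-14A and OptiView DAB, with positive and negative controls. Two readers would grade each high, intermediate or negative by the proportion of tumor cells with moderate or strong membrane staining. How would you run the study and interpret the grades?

My first thought is whether nine-year-old blocks might stain more weakly than three-year-old ones. To distort the survey, storage would have to turn a substantial share of moderate staining into weak staining. But antigen loss mainly affects cut sections exposed to air and moisture, while well-processed tissue inside paraffin is much better protected. With prompt fixation and fresh sections, I expect little effect. Both blocks from a tumor are also the same age, so storage is a poor explanation for disagreement between them.

I also wonder about uneven fixation, which could differ between blocks. Your 6–48 hours is an appropriate window for this antibody, so I would expect only occasional poorly fixed areas. Normal gastric epithelium should show strong membrane staining, giving a check on both fixation and storage wherever it is present.

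I would therefore run the study as planned. I'd choose spatially separate blocks with ample invasive tumor, preferably including normal mucosa, discard the first few sections and stain each pair in the same run. Each reader would record the percentage of viable invasive cells with 2+ or 3+ membrane staining, whether complete, basolateral or lateral, excluding cytoplasmic staining and benign glands. I'd define high as at least 75%, matching the zolbetuximab threshold, intermediate as 40–74% and negative as below 40%, noting that negative then includes some expressing tumors. After resolving reader disagreements, I'd report the three-by-three table of paired grades, the percentage differences and the fraction of tumors crossing 75% between blocks. A split of 70% and 80% is borderline, whereas 20% and 90% with good internal controls can be read as real regional variation in CLDN18.2 expression.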